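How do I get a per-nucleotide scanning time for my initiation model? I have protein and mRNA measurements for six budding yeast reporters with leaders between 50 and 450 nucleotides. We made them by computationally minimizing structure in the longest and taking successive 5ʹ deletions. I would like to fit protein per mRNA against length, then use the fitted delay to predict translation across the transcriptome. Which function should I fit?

Hold off on fitting. Minimizing structure can enrich repressive cytosine-rich motifs, which accumulate with length and would inflate your delay. Your deletions may also alter recruitment at the cap.

Count motifs in each leader, then rebuild with the first 45 nucleotides and start context fixed. Exclude repressive motifs and upstream start codons while keeping pairing low. Banning adjacent cytosines is an untested fallback.

Expect roughly a twofold decline, although that guide comes from one reporter. Even a clean curve may not yield a scanning time, because scanning may not be rate limiting.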